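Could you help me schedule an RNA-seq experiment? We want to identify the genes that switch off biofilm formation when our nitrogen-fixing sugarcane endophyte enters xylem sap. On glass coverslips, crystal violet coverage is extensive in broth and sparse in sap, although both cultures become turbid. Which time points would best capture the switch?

Sequencing broth against sap assumes that sap suppresses biofilm, but your cells may simply lack a surface resembling the vessel wall. Check that first.

Cover coverslips with carboxymethyl cellulose–dopamine (20 mg/mL, plus 20 µL of 1 M NaOH per mL) overnight at 37°C, then rinse three times. Repeat both media on treated and untreated glass, scoring stained area against cell-free blanks. Support for this treatment is limited, so use independent cultures.

If biofilm returns in sap, there may be no switch to find. Compare attached and suspended cells on treated glass instead.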